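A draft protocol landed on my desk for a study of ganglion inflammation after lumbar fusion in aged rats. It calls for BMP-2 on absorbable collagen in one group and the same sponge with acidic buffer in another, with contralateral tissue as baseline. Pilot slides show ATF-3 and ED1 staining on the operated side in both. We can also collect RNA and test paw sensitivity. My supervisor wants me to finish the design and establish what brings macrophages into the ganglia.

My first thought is nerve injury, given the ATF-3. But the groups share a sponge as well as an operation. Macrophages clear collagen, and a buffer-soaked piece can recruit them to neural tissue it probably never meets. Surgery alone can give equally strong ATF-3 with less accumulation, so that stain cannot identify the cause.

1. Above all, I need rats with identical surgical exposure and nothing implanted. Contralateral tissue escapes the operation and cannot stand in for them.

2. For every outcome, I will calculate surgery as unimplanted minus baseline, implant as buffer sponge minus unimplanted, and added drug as BMP-2 sponge minus buffer sponge. Otherwise I would charge the implant's effect to the surgeon.

3. I will interpret injury and recruitment independently. If the sponge leaves ATF-3 about the same but increases macrophages, operative damage cannot be the whole account.

4. I will sample around day 1 for injury, day 3 for drug-related inflammatory transcripts, and day 7 for macrophages. Stopping early could hide the sponge's contribution.

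5. I will count ED1-positive cells per tissue area in both ganglion and spinal nerve. Bulk CD68 mRNA may be inconclusive even when counts clearly differ.

6. Before describing the cells as harmful, I will check whether they arrive after sensitivity subsides and whether the buffer sponge enriches inflammatory genes. Late arrival without enrichment would fit resorption or repair.

If the extra group is refused and the implanted groups rise alike, I will report that rise with no detectable drug increment, name the soaked carrier as a probable contributor, and explain that we cannot disentangle it from surgery.

The evidence base is small, so I need our own effect estimate, and I will not extrapolate to implants enclosed in the disc space. Separating collagen from acidic buffer would take a saline sponge, while testing a drug–carrier interaction would take BMP-2 without a sponge.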